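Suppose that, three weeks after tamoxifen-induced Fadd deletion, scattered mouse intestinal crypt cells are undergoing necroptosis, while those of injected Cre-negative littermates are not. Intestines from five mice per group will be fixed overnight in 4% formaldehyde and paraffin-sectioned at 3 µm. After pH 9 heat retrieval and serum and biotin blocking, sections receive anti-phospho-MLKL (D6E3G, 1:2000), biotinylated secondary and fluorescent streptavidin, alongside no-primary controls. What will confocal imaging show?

The detail that catches the eye is the formaldehyde, because crosslinking can hamper MLKL staining in cultured cells, where methanol fixation is often preferred. Could it create false positives here? Crosslinking mainly masks epitopes, which would weaken the signal, and these sections receive pH 9 heat retrieval, which reverses much of that masking. The biotin–streptavidin step then amplifies detection. To mimic necroptosis, fixation would have to generate antibody binding in scattered crypt cells only in the deleted mice. Both groups are fixed identically, so a fixation background would also appear in the littermates. The fixative is therefore no reason to expect a misleading result.

Confocal imaging should show scattered phospho-MLKL-positive cells in the crypt epithelium of the Fadd-deleted mice. Without FADD, caspase-8 no longer restrains RIPK3, which phosphorylates mouse MLKL at Ser345, the site recognised by D6E3G. The signal should be cytoplasmic and often punctate, with enrichment at the cell periphery in some cells as activated MLKL gathers at membranes. Some positive cells may be rounded or shed into the crypt lumen, while most of their neighbours remain unstained.

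Cre-negative crypts should show little or no specific staining, and the no-primary sections should show only faint background and tissue autofluorescence. Counting positive cells per crypt, with each mouse as one replicate, should reveal a clear increase after Fadd deletion.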